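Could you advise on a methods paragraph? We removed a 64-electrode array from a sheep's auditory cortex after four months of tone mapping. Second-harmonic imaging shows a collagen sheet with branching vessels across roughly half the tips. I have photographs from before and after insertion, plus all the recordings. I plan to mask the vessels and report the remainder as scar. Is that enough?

Keep the vessels, because they can identify the sheet. Normal pia is collagenous even between vessels and can come away over the tips during removal. Trace the branches, mirror the tracing, and align it with your pre-insertion photograph using the array's position. Matching paths indicate original pia, which should stay out of your scar score. This test has little validation, so confirm that shifted and rotated overlays fit worse.

Then inspect those electrodes' recordings. Large spikes through the last sessions support cortical penetration, with pia displaced at removal. Poor recordings leave penetration uncertain.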